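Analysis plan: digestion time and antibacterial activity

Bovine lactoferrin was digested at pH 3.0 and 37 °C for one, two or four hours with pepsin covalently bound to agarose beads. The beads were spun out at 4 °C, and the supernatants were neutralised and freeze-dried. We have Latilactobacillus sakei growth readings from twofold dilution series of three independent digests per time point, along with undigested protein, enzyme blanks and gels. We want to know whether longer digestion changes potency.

The minimum inhibitory concentrations (MICs) will be compared as measured. A lactoferrin digest can look misleadingly weak when pepsin is stopped by heating, because its activity may depend on components less tolerant of heat than lactoferricin. Such a digest needs retesting with the reaction stopped at pH 8.0 instead. Here the pepsin left with the beads in a cold centrifuge, so there was no heat stop and no retest is needed.

We will define the MIC as the lowest concentration giving at least 50% growth inhibition, expressed as starting protein. For each time point, we will report all three values and their median beside the value for undigested lactoferrin. The enzyme blanks must show normal growth at matching salt levels.

A consistent difference of fourfold or more will be taken as evidence of changed potency, while one twofold step will be treated as assay noise. The gels will show whether surviving lactoferrin could account for any activity. If longer digestion gives weaker preparations, we will report that, since hydrolysis need not improve on the intact protein.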